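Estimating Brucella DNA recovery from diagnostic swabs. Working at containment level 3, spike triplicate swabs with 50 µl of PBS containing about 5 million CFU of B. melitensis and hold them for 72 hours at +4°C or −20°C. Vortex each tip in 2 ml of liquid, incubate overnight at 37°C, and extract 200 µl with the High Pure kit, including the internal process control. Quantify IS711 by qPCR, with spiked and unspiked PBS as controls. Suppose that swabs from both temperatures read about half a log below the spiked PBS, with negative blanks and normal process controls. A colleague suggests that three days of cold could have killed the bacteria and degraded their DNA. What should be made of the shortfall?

A Brucella cell on a swab at +4°C slows its metabolism and waits, with its chromosomes protected inside its envelope. At −20°C, ice and concentrated salts may injure or kill it, but its nucleases are nearly inactive, and qPCR counts a dead cell's IS711 just as well. To explain half a log, about two thirds of these short targets would have to be destroyed. That is implausible after three cold days in PBS, and equal losses under such different stresses also argue against it.

During vortexing, the cell either escapes into the liquid or stays among the fibres. Retention of two thirds is quite ordinary for swabs, and the process control, added later, would not register it.

Overnight at 37°C, the cell has little to grow on in buffer. In broth it could divide, and cold-stressed cells might lag behind fresh controls, but this matters only if the liquid is nutritive and the control was handled differently.

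The shortfall therefore most likely reflects incomplete release from the swab, giving roughly 30% recovery relative to an equally diluted PBS control. Cold degradation is an unlikely cause, and a swab eluted immediately after spiking should show about the same deficit.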